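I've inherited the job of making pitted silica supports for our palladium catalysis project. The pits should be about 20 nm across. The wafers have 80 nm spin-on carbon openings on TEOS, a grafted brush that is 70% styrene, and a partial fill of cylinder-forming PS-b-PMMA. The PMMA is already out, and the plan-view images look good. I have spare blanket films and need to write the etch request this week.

What I really need is the distance from the bottom of each hole to the silica. I'm tempted to enter the brush thickness, but that assumes the cylinder went all the way down.

Does 70% styrene guarantee a PS-wetting floor? It doesn't. The carbon could favor PS while the oxide still favors PMMA, perhaps through sparser grafting, though that explanation is unconfirmed. Nor would that attraction necessarily anchor the cylinder. The floor would recruit its own PMMA blocks, leaving their PS halves stacked under the hole, untouched by acetic acid. I could be facing tens of nanometers, an order of magnitude beyond the brush.

I'll cut four coupons from the spares: carbon and TEOS, each bare and brushed by our usual recipe. Each gets lamellar PS-b-PMMA at 1.25 times its period L0, an anneal and an optical inspection. With PS on top, a PS-wetting substrate favors whole multiples of L0, so the excess makes islands. A PMMA-wetting one favors half-integer multiples, so the shortfall makes holes. Heat can nearly neutralize the top surface, so bare TEOS will be my known PMMA-wetting case.

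If brushed carbon gives islands and brushed TEOS gives holes, I'll expect a thick plug. A neutral or PS-wetting floor should leave little, making retuning an option for later wafers, but that rests on simulation. For PMMA-wetting walls I have no tested prediction.

Whatever the coupons show, cross-sectional TEM is the booking I can't skip. Our geometry, fill and grafting need their own number.

The request will specify directional oxygen first, timed as measured residue divided by in-hole rate, plus overetch. I'll check that this leaves enough mask for the fluorocarbon etch that follows. Then I'll strip one piece and confirm that the silica has open pits of the right diameter before anyone deposits palladium.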